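What happens to cells while they wait can still be with them when they're tested. I've been reading about Pseudomonas, which normally tolerates the antimicrobial triclosan. After a short stay in buffered saline, many living cells can fail to form colonies on rich triclosan agar. The mechanism is unknown, but the general point is that holding counts as a treatment.

Now for my own job.

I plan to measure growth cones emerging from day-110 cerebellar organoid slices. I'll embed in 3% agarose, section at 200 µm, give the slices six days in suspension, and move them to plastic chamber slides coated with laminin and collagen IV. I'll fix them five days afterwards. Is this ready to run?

I have a holding step too, and I can't assume that its effects will end at plating. My six days line up with the saline, and sticking to the slide with forming a colony. The bacteria only tell me where to look. The relevant fact is that brain organoid slices floated for days can fail to attach to coated glass, perhaps because the cut surface heals. I suspect the same on plastic, in which case I'd lose the slices and probably blame the coating.

The bacterial problem can be avoided by changing the liquid, but I know of no such substitute here, so I'll remove the wait. I'll keep the organoids intact, section on plating day, and allow just 1–3 hours of recovery. I'll accept some necrosis, since the centre tends to drop out and leave a ring that can sprout. If I want the six days back, I'll first split a batch between the two schedules and count attached slices at the first feed.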